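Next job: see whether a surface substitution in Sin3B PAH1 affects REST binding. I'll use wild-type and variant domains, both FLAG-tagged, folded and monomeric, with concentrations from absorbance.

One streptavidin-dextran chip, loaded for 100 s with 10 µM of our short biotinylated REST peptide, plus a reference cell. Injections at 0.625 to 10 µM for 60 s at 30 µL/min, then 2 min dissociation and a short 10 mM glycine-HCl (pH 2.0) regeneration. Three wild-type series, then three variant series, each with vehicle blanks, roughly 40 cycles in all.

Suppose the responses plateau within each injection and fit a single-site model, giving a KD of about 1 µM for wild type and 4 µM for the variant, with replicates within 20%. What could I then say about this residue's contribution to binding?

Apart from the substitution, the main difference between your two proteins is that the variant meets an older surface, already regenerated about twenty times. If acid stripped or damaged the ligand, its responses would be smaller. But streptavidin-biotin generally tolerates brief pH 2 pulses well, and a short peptide has no fold to lose. More importantly, an equilibrium KD comes from the shape of the concentration curve, so losing sites between series lowers Rmax without changing KD, provided you fit Rmax separately. Faking a fourfold shift would take substantial drift within each series or a change in the remaining sites. That is hard to reconcile with good single-site fits and three successive series agreeing within 20% for each protein.

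The other error that might not cancel is concentration. PAH1 is small, so adding or removing a tyrosine or tryptophan can noticeably change its absorbance, but using each sequence's own extinction coefficient handles that. Otherwise, the binding-competent variant concentration would have to be overestimated fourfold relative to wild type, which is unlikely for two folded, monomeric preparations with the same tag.

Your concentration range also covers the variant less fully, reaching about 71% saturation against 91% for wild type. That makes its KD somewhat less precise, but 10 µM is still well past the midpoint, and the plateaus mean that transport rates should not distort the fit. The uncertainty is much smaller than the difference.

You could say that the substitution weakens binding to this REST peptide about fourfold, a loss of roughly 0.8 kcal/mol (3.4 kJ/mol) at 25 °C. The residue therefore makes a modest contribution relative to its replacement and is not essential for binding. Whether it touches REST directly or acts through local structure or electrostatics would need structural evidence.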